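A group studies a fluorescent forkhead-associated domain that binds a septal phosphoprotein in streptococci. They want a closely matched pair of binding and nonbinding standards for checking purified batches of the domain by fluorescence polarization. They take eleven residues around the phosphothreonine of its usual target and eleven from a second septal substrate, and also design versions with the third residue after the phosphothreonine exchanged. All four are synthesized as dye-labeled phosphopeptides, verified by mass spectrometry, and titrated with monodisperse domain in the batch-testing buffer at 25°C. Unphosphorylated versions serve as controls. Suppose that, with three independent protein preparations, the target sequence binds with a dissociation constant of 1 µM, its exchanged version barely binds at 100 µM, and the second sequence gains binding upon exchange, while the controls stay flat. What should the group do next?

Polarization rises when the emitting molecules tumble more slowly, and here the domain is itself fluorescent. If its light entered the peptide's detection channel, adding more protein could produce an apparent binding curve with no binding at all. Scattering or increased viscosity at high protein concentration could contribute as well. However, each of these would also affect the unphosphorylated peptides, which stay flat. Those controls likewise argue against the dye simply sticking to the protein, and the monodisperse preparations make aggregation an unlikely contributor.

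The weak response of the exchanged target deserves separate attention, since a peptide can bind while its dye remains mobile enough to show little change. Yet the two versions differ at only one residue, and the parent gives a clear signal. More persuasively, the reciprocal exchange confers binding on the second sequence. Loss in one background and gain in the other fit the established role of the third residue after phosphothreonine in recognition by these domains. An accident of dye motion would hardly produce both. Mass spectrometry also excludes a missing phosphate or an incorrect composition as the reason for failure.

Would the difference be large enough for routine use? With peptide well below the dissociation constant, 10 µM active domain should bind about 90 percent of the target, while the exchanged version should remain near baseline. That separation was obtained in the actual testing buffer and held across three preparations. Short peptides may not reproduce recognition of whole proteins at the septum, but a batch standard makes no such claim, so further structural or cellular work would not alter the choice.

The evidence is strong for this purpose, and the group should adopt the target phosphopeptide and its exchanged version as the binding and nonbinding standards. Batch checks should retain the present buffer and temperature and include concentrations around 1 µM, because a single saturating point could pass a partly inactive preparation. No redesign is needed before the pair goes into use.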